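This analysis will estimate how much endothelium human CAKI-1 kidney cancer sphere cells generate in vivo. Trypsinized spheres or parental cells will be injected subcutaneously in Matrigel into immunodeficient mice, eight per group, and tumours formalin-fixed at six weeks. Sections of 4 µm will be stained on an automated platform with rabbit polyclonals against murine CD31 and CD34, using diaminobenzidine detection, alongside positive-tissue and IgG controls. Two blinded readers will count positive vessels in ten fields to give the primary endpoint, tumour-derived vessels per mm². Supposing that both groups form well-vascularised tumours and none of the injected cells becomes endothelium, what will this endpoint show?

Counting CD31- or CD34-positive vessels is a method developed to measure vascular density in tissues where the origin of the endothelium is not in question. Using it to trace lineage relies on an extra property, namely that the stain distinguishes graft from host. Your tumours will contain human cancer cells supplied by mouse vessels, and your antibodies are directed against the mouse proteins. Host endothelium is therefore their intended target. Any cross-reaction with human protein would simply make them label both species.

For this to be a minor problem, host vessels would have to be rare compared with tumour-derived ones. Under your supposition, they account for every vessel. Your controls will not expose the error, because the positive tissue will stain and the IgG control will stay clean, just as they should.

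The endpoint will show substantial numbers of apparently tumour-derived vessels in both groups, roughly tens to a few hundred per mm², although the true value is zero. If sphere cells recruit vessels more effectively, their tumours will score higher, and that angiogenic difference will look like endothelial differentiation.

I would report this stain as total microvessel density. To measure origin, use a human-specific CD31 antibody, verified as positive on human tissue and negative on mouse tissue after the same fixation. Pair it with a human nuclear marker or Alu in situ hybridisation, and require both signals in the same lumen-lining cell by confocal imaging, since tumour nuclei lie close against host vessels. That assay should read essentially zero.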